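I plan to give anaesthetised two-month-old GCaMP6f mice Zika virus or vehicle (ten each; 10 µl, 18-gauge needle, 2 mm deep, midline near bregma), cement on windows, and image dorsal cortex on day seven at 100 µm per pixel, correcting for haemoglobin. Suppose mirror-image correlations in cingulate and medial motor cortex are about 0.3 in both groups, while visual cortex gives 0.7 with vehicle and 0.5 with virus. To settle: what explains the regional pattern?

Mirror-image correlations in healthy medial cortex are usually strong, so 0.3 with vehicle is suspiciously low. Could the injection be responsible? An 18-gauge needle is about 1.3 mm wide, and at 2 mm deep near bregma it would pass through medial cortex and probably the corpus callosum, which links these regions. Seven days won't restore severed axons. Both groups share this injury, while visual fibres cross further back and should be spared. Sham mice without needle entry, plus histology, would check this.

The likeliest explanation is needle damage medially and a virus-associated reduction in visual cortex. The injury could mask a medial viral effect, so I can't conclude that Zika spares those regions.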